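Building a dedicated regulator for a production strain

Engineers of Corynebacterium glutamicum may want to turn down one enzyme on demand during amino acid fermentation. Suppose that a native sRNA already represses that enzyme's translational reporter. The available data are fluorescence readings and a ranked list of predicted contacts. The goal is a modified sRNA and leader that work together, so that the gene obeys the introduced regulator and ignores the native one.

The design depends on finding every place where the modified sRNA segment pairs. A single segment can recognise two sites in one message. Rewriting only the leading candidate may then leave the gene poorly responsive to the new regulator and still sensitive to the old, although the chosen site is real.

Begin with a window of 10–15 sRNA nucleotides around the intended substitutions. Look for complements throughout the leader and early coding region, counting wobble pairs, and repeat with the strongest match masked. Weak matches deserve testing wherever they lie.

Given two candidates, restore complementarity at each alone and at both, leaving translation signals and local folding intact. Measure these reporters and the original with each sRNA and with empty vector. For each reporter, fold repression equals empty-vector fluorescence divided by fluorescence with sRNA. Advance the leader that responds to the modified sRNA and escapes the native one.

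How often two repairs are necessary is unknown, as the evidence is sparse. If one already switches specificity cleanly, pairing is established.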